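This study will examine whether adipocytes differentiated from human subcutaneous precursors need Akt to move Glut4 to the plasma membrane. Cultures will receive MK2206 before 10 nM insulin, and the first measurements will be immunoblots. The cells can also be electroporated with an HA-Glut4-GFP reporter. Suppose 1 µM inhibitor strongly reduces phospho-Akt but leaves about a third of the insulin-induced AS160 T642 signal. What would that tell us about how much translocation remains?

The blot alone would not tell us. Reduced phospho-Akt would confirm that the drug reached the pathway, but residual substrate phosphorylation does not prove residual function. In cultured mouse adipocytes at 1 nM insulin, MK2206 can abolish translocation while some phospho-T642 persists. The cause is unresolved, and laboratories' results are mixed. For human cells at 10 nM insulin, we will treat that mismatch as a risk to test, and will not assume that the mouse dose transfers.

Reporter-expressing cultures will be serum-starved for 2 hours and exposed for 60 minutes to vehicle or 0.01, 0.03, 0.1, 0.3, 1 or 3 µM MK2206. They will then spend 30 minutes with or without 10 nM insulin. After fixation, we will stain HA on unpermeabilized cells and measure background-corrected HA/GFP in at least 50 cells per condition. Sister dishes will provide phospho-T642 over total AS160, quantified within the linear range.

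Each readout will be expressed as (D − B)/(V − B), where D is the value with insulin and drug, V is the value with insulin and vehicle, and B is basal. If translocation reaches zero first, increasing the dose to erase the band would overdose the cells. If phosphorylation reaches zero first, relying on the band would underdose them.

Our conclusion depends on Akt specificity, so we will also electroporate inhibitor-resistant Akt2-W80A, starting with 30 µg of plasmid and 45 µg of reporter. It must restore translocation at the selected dose without changing it in drug-free cells. Its resistance holds up to 1 µM and will not be presumed at higher concentrations. A failed rescue will prompt an expression check and a repeat with less drug.

We will adopt the blot for routine dose checks only if the two responses decline together. Otherwise, we will use the lowest dose giving basal translocation and draw no functional conclusion from the remaining band.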